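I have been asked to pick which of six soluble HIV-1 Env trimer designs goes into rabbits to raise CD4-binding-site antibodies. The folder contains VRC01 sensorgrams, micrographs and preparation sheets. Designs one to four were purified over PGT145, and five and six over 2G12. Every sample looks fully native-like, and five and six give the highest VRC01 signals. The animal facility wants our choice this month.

Ordinarily I would rank by VRC01 signal, but that confounds design with column. PGT145 grips the apex, yet the glycoforms it picks out can bind less antibody at the distant CD4 site while looking perfectly folded. Evidence for that direction is limited to one genotype, so I cannot apply a correction factor.

I will request one harvest per design, divided between both columns and size-excluded identically. Then I will measure all the main epitopes at equal capture, rank designs within each column, and recommend a design together with its purification route.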